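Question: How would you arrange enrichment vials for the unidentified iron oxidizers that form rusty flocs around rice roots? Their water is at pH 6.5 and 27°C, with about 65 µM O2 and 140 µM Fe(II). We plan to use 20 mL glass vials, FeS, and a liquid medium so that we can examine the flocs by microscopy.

Best answer: Floc formers in still liquid can't be counted on to hold their position in a gradient. As aggregates grow they drop, taking their inhabitants into whatever lies below. If that is FeS, oxygen will be scarce. This probably hampers Gallionellaceae from iron mats, and although it's only a suspicion for your organisms, you could miss important aerobic oxidizers.

I would lay down plain 0.5% agarose and set the FeS, in 1.3% agarose, as a slant on one side, so that flocs can fall on the clear shelf beside it. Use medium with the paddy water's major ions, initially under air.

Volumes won't transfer directly from the usual 10 mL tubes. Measure shelf O2 and Fe(II) in sterile vials for two weeks, varying depth and plug size to approach your field figures. Then compare growth against a few flat-plug vials to see whether the shelf helps.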